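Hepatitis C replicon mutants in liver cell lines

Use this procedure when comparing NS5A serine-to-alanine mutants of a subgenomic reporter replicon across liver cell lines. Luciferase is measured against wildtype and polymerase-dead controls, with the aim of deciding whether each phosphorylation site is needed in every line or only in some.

1. Freeze RNA with each reading. Wildtype can overtake one chikungunya replicon mutant in mosquito cells without the reporter revealing it, which justifies checking hepatitis C too.
2. When a mutant works in only some lines, Sanger sequence the site from their 48 to 72 hour RNA. Include input transcript for reference and a control without reverse transcriptase to detect DNA.
3. If only mutant appears, confirm RNA levels well above the dead control, since input lingers, and sequence the remaining coding region for compensation.
4. If wildtype appears, exclude that signal from the fitness table.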